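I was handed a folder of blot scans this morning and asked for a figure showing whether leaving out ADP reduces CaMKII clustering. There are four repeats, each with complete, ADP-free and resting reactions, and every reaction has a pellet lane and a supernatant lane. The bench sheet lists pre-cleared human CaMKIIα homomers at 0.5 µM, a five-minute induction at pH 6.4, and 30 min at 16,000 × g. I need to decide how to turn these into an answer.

I should quantify these blots as they stand, using the ordinary pelleted fraction. The spin would worry me if the protein were CaMKIIβ, because its clusters, probably smaller or more loosely packed, mostly remain suspended at 16,000 × g. In that case I would ask for new reactions spun at 100,000 × g. But the sheet says α homomers, and this force separates their clusters from free holoenzymes well.

I'll first make sure that the bands are unsaturated, subtract local background, and adjust for any difference in the share of each fraction loaded. Then I'll compute P/(P + S), with P for pellet and S for supernatant.

The resting reactions give me the baseline, and the complete reactions should sit clearly above it if induction worked. For the actual question, I'll compare complete and ADP-free reactions within each repeat. The figure will show all four points for each condition, with the ratios to resting alongside. A consistent drop without ADP will mean less sedimentable clustering, and I'll state the isoform and force in the legend.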